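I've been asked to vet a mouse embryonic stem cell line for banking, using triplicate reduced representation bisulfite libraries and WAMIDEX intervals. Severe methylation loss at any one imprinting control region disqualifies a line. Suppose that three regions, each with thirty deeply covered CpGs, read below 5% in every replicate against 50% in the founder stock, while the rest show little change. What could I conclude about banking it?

Sampling noise would be most people's first concern, but deep coverage and agreeing replicates dispose of that.

What catches my eye is the sharp cutoff on position, because an inflexible rule misses positives that lie in unexpected places. Catalogue edges can leave most of an imprinted region's signal in a gap or flank, so my three damaged loci might really be four or five.

Could that alter the decision? It would matter if I were certifying the others as intact. But one loss is enough, and finding more can't restore those already seen.

I'll score the intervals as supplied, without redrawing anything. Given that result, I'd report severe loss at three or more regions and reject the line.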